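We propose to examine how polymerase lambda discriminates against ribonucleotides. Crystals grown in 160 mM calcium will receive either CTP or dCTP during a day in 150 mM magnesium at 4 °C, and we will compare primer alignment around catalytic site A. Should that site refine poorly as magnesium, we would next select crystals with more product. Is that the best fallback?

Review: The fallback uses a cumulative signal to certify a final state. Product can pile up during brief visits by an activator, so it needn't reveal what occupies a site most of the time. Here the site could still hold calcium from growth, and its longer bonds could be misread as distortion caused by the ribose.

Lambda's site A can remain roughly 70-80% calcium after this treatment, even with over half the substrate converted and only magnesium at nucleotide site B. The cause is unknown, and the fraction with CTP needs measuring.

Please test a mixed site first in each complex. Begin at 0.7 calcium and 0.3 magnesium, limit the total to one, and refine independently of B and product. Check for an anomalous peak. If either complex retains calcium, make the comparison in crystals grown without it.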